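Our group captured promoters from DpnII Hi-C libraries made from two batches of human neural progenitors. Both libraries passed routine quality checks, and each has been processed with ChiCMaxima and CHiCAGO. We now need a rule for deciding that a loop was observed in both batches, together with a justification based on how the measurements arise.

Accept two calls as one loop when they share a bait and their other ends fall within a tolerance, initially 20 kb. The reasoning has three steps.

First, a loop brings a stretch of chromatin near the promoter, allowing several fragments to ligate to it. Second, a library records only a sparse sample of those ligations, so its called position is p + e, the true position plus an error. Third, two batches differ by |e₁ − e₂|, which is often small but nonzero. Requiring equality therefore rejects real loops.

Estimate this spread from each call's distance to its nearest same-bait call in the other batch, and adjust the tolerance accordingly. Even with DpnII, 20 kb is a reasonable start, though too wide to isolate an enhancer.

Report exact and tolerant matches over a stated total. Exact rates depend on the caller, spanning under 10% for ChiCMaxima to roughly 50% for GOTHiC, and do not rank accuracy. Labs disagree about whether ChiCMaxima or CHiCAGO reproduces better, so test yours under identical rules.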